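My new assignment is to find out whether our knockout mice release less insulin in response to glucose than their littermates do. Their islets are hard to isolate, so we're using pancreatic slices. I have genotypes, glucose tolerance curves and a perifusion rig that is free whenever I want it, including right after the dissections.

Going straight to the rig is tempting, but slicing temporarily dampens the glucose response in human tissue, and hours of rinsing don't seem to fix that. Both genotypes could look sluggish, obscuring a real difference. I'll give the slices about 24 hours on gas-permeable dishes, with protease inhibitors and fresh medium every 8–12 hours, then wash and perifuse normally. Support for this is modest and comes from human slices, so first I'll compare adjacent slices, fresh versus rested, in each genotype. That will tell me whether mouse tissue benefits too.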